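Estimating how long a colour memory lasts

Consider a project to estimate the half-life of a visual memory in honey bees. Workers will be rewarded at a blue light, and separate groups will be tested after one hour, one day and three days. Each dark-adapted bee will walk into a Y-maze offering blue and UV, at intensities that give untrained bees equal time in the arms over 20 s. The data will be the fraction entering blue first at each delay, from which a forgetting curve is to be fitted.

A hasty fit would make the memory seem to last too long, and might suggest that part of it is permanent. Such a fit assumes that complete forgetting returns the score to one half. Yet with these lights about two thirds of untrained bees enter blue first. Their total times agree only because UV overtakes later in the trial. A curve that settles near two thirds may therefore contain no lasting memory at all.

The half-life depends on the baseline, which must be measured as follows.

1. Specify first entry as the readout, and fix one trial length for calibration and every delay.

2. Count first entries by untrained bees at several UV-to-blue ratios and select the most even. Raising UV is the natural starting point, though its success is not established.

3. Verify the selected ratio with 70 to 100 fresh bees, enough to reveal a 2:1 imbalance. Plot occupancy by second as a separate check, since even entries may come with extra time in UV. Then leave the lamps unchanged.

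4. For every delay, prepare controls with the same light presentations, handling and holding time, but no pairing of blue with reward. Exposure must be equal because merely seeing a colour briefly a few times reduces the time bees give it relative to a novel one.

5. At each delay t, calculate M(t) = p(trained) − p(control), where p is the fraction entering blue first. Carry the uncertainty of both groups into M. This subtraction is the essential step, especially if some lamp bias remains.

6. If an exponential describes the decline, fit M(t) = M₀ exp(−kt) and calculate the half-life as ln(2)/k.

Report the half-life from this curve of differences, and claim retention only at delays where trained bees reliably exceed their own controls.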